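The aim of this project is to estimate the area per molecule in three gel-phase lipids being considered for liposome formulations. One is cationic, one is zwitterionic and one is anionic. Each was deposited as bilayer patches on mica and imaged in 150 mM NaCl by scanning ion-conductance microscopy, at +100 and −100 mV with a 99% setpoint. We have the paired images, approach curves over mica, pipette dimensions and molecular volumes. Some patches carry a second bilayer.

Area per molecule will be calculated as A = 2v/t, where v is molecular volume and t is bilayer thickness. Doubling t halves A, so thickness must be settled first.

We will not average the two patch-to-mica heights. Pipette standoff peaks near zero surface charge and falls for either sign, and reversing the bias only roughly mirrors that curve. The average can remain several nanometres wrong, making headgroup charge look like a packing difference.

1. Wherever possible, t will be the step from first to second bilayer, where identical charges give identical standoffs. This step should vanish when the aligned images are subtracted.
2. For lipids without stacks, we will measure patch height by atomic force microscopy at about 100 pN.
3. Both raw heights will be reported. Their difference, Δh = h(−100) − h(+100) in nm, will give charge relative to mica as approximately 5.8 Δh mC/m².

Thickness uncertainty will be propagated as δA/A ≈ δt/t. An uncertainty approaching 1 nm means roughly 20% in area, and smaller differences will be treated as unresolved.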